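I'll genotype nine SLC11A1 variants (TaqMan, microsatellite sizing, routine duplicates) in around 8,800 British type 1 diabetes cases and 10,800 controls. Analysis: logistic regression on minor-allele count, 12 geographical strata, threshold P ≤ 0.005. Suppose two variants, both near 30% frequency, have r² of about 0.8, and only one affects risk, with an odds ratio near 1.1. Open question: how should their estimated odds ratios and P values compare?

I picture the harmless allele travelling on the same chromosome as the causal one most of the time, so it borrows the association. With matching frequencies, its log odds ratio shrinks by r, about 0.89, giving roughly 1.09 against 1.10.

I wonder whether a cell carrying two copies really experiences twice the effect. Dominance would change the genotype risks, but at 30% frequency an allele-count test captures most of that signal. Recessive action costs more power, and a heterozygote-only effect more still, but the latter is unusual. If 1.1 is the per-allele estimate, that loss is already included, and the proxy is diluted similarly anyway.

These sample sizes give me a standard error of about 0.022 on the log odds ratio. That puts the expected z scores near 4.3 and 3.8, and their difference has a standard deviation of about 0.46.

I therefore expect nearly identical odds ratios, about 1.10 and 1.09, with heavily overlapping intervals and P values of roughly 0.00002 and 0.0001. Both will probably pass 0.005, with about 93% and 85% power. The causal variant will usually look stronger, but the proxy will win roughly one time in six, and fitting both together will probably not separate them convincingly.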